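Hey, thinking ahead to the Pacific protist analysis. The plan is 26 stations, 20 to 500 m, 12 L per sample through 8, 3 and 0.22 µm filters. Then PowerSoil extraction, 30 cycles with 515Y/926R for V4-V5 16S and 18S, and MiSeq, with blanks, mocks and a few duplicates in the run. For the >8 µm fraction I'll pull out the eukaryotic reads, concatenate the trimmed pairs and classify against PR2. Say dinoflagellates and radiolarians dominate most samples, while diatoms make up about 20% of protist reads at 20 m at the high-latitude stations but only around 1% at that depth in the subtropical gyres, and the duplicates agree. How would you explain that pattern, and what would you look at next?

My first thought is to ask what else differs between the regions, since the diatom share depends on everything in the denominator. Dinoflagellates and radiolarians carry very many rRNA gene copies, which helps explain their dominance, and that bias won't cancel exactly if the gyres hold different species or more radiolarian colonies. But going from 20% to 1% is about a 25-fold change in the ratio of diatom reads to other reads. A colony could do that to one filter, but I wouldn't expect copy number alone to do it consistently across gyre stations.

I also wonder whether the 8 µm filter catches the same part of the diatom community everywhere. Small or slender gyre diatoms may pass through while high-latitude chains are retained. To erase the contrast, though, retention would have to be over twenty times poorer in the gyres, and small diatoms occur in both regions. The bias against the longer 18S amplicon worries me less, because it largely cancels once I compare only within eukaryotic reads.

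So I'd read this as real biogeography, with an approximate magnitude. Mixing and upwelling at high latitudes supply the nitrate and silicate that support diatoms. Stratified gyres are nutrient-poor at 20 m and favour tiny phytoplankton, along with larger protists that graze, combine feeding with photosynthesis or host symbionts, as many dinoflagellates and radiolarians do. I'd report the percentages as read shares in the >8 µm fraction, without converting them to cells or biomass.

Next I'd plot diatom share against nitrate, silicate, temperature, mixed-layer depth and chlorophyll, bearing in mind season and iron limitation. I'd check whether diatoms rise at the gyres' deep chlorophyll maximum or in the 3 to 8 µm fraction, and whether genera shift from Fragilariopsis, Thalassiosira and Chaetoceros towards Hemiaulus or Rhizosolenia. Diatom plastid 16S reads from the same libraries would provide a handy cross-check.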